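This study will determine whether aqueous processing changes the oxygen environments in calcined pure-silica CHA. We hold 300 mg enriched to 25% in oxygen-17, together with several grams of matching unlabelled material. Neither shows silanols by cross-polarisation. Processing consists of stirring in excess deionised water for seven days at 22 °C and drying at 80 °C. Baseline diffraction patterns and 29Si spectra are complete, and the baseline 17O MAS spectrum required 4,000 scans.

Label retention will be measured directly. Undetectable silanols do not prevent framework oxygen from exchanging with liquid water, and preserved crystallinity cannot demonstrate retention.

We will process a 40 mg labelled portion under the full protocol and keep the remainder dry. Unlabelled material will serve for all other aqueous work. We provisionally allow for losing half the label, an estimate inferred from limited uptake evidence. Because the required scans scale as 1/(1 − f)², where f is the exchanged fraction, we will budget 16,000 scans at equal sample mass.

Enrichment will be determined on dried powder from mass-normalised, short-flip-angle 17O MAS intensities against a never-wetted standard. We will report f = (x − x0)/(xw − x0), where x is the final enrichment, x0 is 25% and xw is 0.04%, allowing several percentage points of uncertainty. Triple-quantum MAS will confirm that the signal comes from bridging framework oxygen.

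Damage will be assessed separately by 29Si NMR and diffraction, since stirring can also create silanols. Reduced 17O intensity alone will not be interpreted as framework destruction or as preferential attack on any site.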